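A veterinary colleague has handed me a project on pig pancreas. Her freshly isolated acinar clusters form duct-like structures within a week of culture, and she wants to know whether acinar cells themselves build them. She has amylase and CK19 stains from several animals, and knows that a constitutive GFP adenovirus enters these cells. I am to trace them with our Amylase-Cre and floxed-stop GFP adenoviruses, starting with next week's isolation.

The speed of that change worries me. If I infect at 37°C, the amylase promoter may be closing down before enough Cre is made. Human acinar cells stay differentiated at 4°C while still accepting adenovirus, so a full night of cold exposure followed by warming labels more of them, approaching a third. This is untested in pig cells, so I'll treat the first isolation as a pilot and promise no yield.

On the day, I'll rinse the undissociated clusters twice in PBS, letting them sink for five minutes each time, and transfer them to cold, serum-free Advanced RPMI containing antibiotics. Each virus goes in at 100 infectious units per cell, making the stock volume 100 times the cell count divided by the infectious titre. The tubes then spend the entire night at 4°C. Squeezing this into three hours could leave me with fewer labelled cells than a short warm infection.

Next morning I'll rinse out unbound virus and give about 10 mL of medium with 5% fetal bovine serum for every 100 µL of settled tissue. I'll plate directly, grow at 37°C and replace the medium every second day. Darkness straight out of the refrigerator means nothing, because expression needs warmth. Around the fifth warm day, I'll divide GFP-positive cells by total nuclei.

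The deciding comparison is a portion from the same pig infected overnight at 37°C. At both temperatures I also want her constitutive GFP virus. If that glows while the tracing pair stays dark, delivery works, and I should question whether our amylase promoter is active in these cells. A reporter-only well will show any signal arising without Cre.

Finally, I'll stain a sample early to see whether the first green cells are acinar, since chilling only postpones the loss of amylase. We'll adopt the cold step if it improves labelling and the cells remain healthy.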